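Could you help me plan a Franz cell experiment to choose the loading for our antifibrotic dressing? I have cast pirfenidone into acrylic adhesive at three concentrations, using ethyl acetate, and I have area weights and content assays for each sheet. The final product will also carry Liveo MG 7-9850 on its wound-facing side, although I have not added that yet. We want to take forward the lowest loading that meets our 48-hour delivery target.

Release curves arise from drug leaving the acrylic, crossing the interface and diffusing through the silicone. They therefore describe the whole construction, and you need a usable construction before choosing a loading. Silicone that is cured separately and laminated may look sound while clamped in a cell, yet stay behind when the dressing is removed. Cure it on the acrylic, where the liquid probably anchors before it sets.

1. Dry all three formulations thoroughly, beginning with 80 °C for one hour. Confirm that they are uniform and that residual solvent is below 1%, or the silicone may cure incompletely.
2. Let the sheets cool, and fasten them to paper with the drug layer facing up.
3. Combine the silicone components 1:1 in a centrifugal mixer. You have about 30 minutes of working time at 25 °C.
4. Using a knife that overhangs the matrix, apply the same amount to every formulation, within 15–20 mg/cm². At 10 mg/cm², success depends on the process. Pirfenidone's poor solubility in silicone is not sufficient reason to go thinner.
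5. Heat the coated sheets at 100 °C for 10 minutes.
6. Punch discs and calculate silicone area weight as (coated mass − uncoated mass) / disc area. A gap near 600 µm is a reasonable first try for 20 mg/cm², but calibrate your own coater.
7. Roll on low-density polyethylene and cut your specimens.
8. Stick spares from each loading to a test surface and lift them off. If any silicone smears or transfers, correct the drying, thickness or cure before proceeding.
9. Assay the finished dressings, run replicate cells for 48 hours and select the lowest loading that reliably meets your target.

Expect silicone thickness to have little effect on release between 10 and 20 mg/cm². Support for that is thin, so include a second thickness at one loading. Clinical wound use will also require validated sterilization and safety testing.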